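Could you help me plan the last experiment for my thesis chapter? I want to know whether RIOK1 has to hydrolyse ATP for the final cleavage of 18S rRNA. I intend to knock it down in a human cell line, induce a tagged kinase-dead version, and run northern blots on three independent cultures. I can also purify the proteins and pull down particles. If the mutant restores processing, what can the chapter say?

You could safely write, "The mutant supports 18S processing." Writing "Catalysis is dispensable" would go too far. Kinase-dead D324A likely still splits ATP, given density fitting ADP and a phospho-aspartate on matured 40S subunits, and routine ATPase assays can overlook retained products.

Begin with a single-turnover time course using alpha-labelled ATP. Test wild type, your mutant and a binding-deficient control, with and without particles. Denature every sample so that bound ADP is counted, and follow free phosphate too.

If your mutant makes more ADP than the control, try wild-type and mutant particles from RPS26-depleted cells. Incubate them on beads in 70 µL for 1 hour at 37°C with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Include ATP plus 2 µg RPS26, which works better than either alone. Score mature/(mature + precursor) rRNA, and assay factor release separately.

Both nucleotides partly stimulate cleavage in such particles. If yours agree, write, "ATP binding to RIOK1 is likely sufficient to stimulate cleavage," and confine the claim to that step.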